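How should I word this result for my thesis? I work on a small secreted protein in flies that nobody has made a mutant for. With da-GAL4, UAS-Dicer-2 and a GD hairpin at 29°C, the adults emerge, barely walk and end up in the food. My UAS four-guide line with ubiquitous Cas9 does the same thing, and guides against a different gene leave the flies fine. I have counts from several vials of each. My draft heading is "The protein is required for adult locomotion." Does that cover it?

For now, write "RNAi and somatic CRISPR impaired locomotion," and say that a requirement is unconfirmed. You need a null to go further.

Your reagents do have different off-targets, but there are so many ways to make a fly too weak to walk that two separate accidents can look identical. Your control guides only show that those particular guides are harmless. Nobody can give you a reliable rate for this problem, so here is how to check your own case.

First, repeat the RNAi at 25°C, at 29°C, and at 29°C with Dicer-2, including hairpins against dispensable genes. Your current condition is the most prone to artifacts. Worry if only that condition works, or if the control hairpins ground flies too.

Second, and most important, cross your guide line to nos-GAL4 with UAS-Cas9. A few dozen founders can give several deletions. Keep two independent ones that sequencing shows remove essential coding sequence and shift the frame. Check whether your gene sits inside another that cutting could disturb.

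Third, score one allele over the other, or over a deficiency, at 29°C. Turn the vials upside down before eclosion, since adults lost in the food get mistaken for developmental deaths. Compare genotype counts with Mendelian ratios and control crosses. If the nulls can't walk, your heading stands, ideally backed by rescue.

Finally, if they walk normally, repeat the knockdown in null and wild-type backgrounds. Compensation should protect the nulls. If they still collapse with no functional target, the hairpin is doing something else. Count mobile knockdown flies and siblings in nulls (a, b) and wild types (c, d). The odds ratio is (a/b)/(c/d), and its 95% interval is exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. An interval above one points to protection.

That verdict covers only the hairpin, so test the guides separately. Bear in mind that normal-looking nulls could still have subtler defects.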